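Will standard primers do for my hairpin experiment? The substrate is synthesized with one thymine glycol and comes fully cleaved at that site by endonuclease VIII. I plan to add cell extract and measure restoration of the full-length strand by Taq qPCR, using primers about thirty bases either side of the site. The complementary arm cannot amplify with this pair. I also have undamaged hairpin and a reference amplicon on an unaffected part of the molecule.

Yes, they will. Primer placement becomes a concern when thymine glycol sits in a continuous strand. Taq can then copy through it, making unrepaired molecules look repaired. In uncut synthetic hairpins, a primer that overlaps the lesion and extends one base further improves discrimination, to a maximum of about 50-fold.

Your starting material, though, is already completely cut between the primers. A polymerase cannot run along a template that has ended, so the break itself supplies the discrimination. The strand becomes a proper template again once the extract fills the gap and seals it.

For each reaction, take the test threshold cycle minus the reference threshold cycle. Subtract the equivalent value for undamaged hairpin to get ΔΔCt. With doubling every cycle, the apparent restored fraction is f = 2^(−ΔΔCt). Your no-extract sample supplies the baseline, b, and the corrected fraction is (f − b)/(1 − b).

Go ahead with the flanking pair you planned.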